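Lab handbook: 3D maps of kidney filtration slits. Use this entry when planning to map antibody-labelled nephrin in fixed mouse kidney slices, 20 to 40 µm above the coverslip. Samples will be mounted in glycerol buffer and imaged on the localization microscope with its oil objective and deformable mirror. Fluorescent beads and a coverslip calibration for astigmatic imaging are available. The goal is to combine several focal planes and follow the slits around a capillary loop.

Each blinking molecule makes a spot whose x and y widths differ according to its height. Axial error is roughly the uncertainty in that difference divided by its slope against z. Tens of micrometres into glycerol-mounted brain slices under an oil objective, fixed astigmatism loses this encoding and planes cannot be stitched, even with adaptive optics and nearly matched indices. Increasing astigmatism with depth restores it down to 50 µm in fixed rat cortex. Kidney may behave differently, so begin with a check.

1. Scan beads embedded in the tissue through known z steps, near the coverslip and at working depth. Use the usual correction and fixed astigmatism, so that you test the routine settings.
2. Compare the slopes of width difference against z, allowing for focal shift. A clearly flatter deep slope means encoding is being lost. Use slopes because sharp lateral detail does not show that z is right.
3. Keep the adaptive correction. It still improves detection and lateral resolution, and the astigmatism goes on top of it.
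4. Simulate the point spread function at each depth for this objective and medium, since amplitudes depend on the set-up. One starting point, to be adjusted, is to model the index mismatch and subtract only the modes our mirror corrects.
5. At each depth, choose the amplitude whose simulated curve of width difference against z matches the near-coverslip curve. This step matters most because it restores the slope. Simply recalibrating at depth can remove bias but leaves the sensitivity low.
6. Record each plane with its correction and chosen amplitude, then convert widths to z and merge the planes.

Allow time for the simulations when booking. If the deep beads keep their slope, retain the fixed setting, and if their slope is clearly flatter, acquire with the increasing amplitudes.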